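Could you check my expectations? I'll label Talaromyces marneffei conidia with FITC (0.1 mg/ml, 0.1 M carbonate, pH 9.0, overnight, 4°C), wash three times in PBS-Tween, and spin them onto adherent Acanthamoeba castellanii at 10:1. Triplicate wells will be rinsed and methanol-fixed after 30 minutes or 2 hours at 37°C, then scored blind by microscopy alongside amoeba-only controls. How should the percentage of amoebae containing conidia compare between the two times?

FITC reacts with surface amines, and the alkaline buffer could in principle stress the conidia. However, dormant, thick-walled spores generally tolerate pH 9 at 4°C, and this dye concentration is mild. Substantial killing is unlikely, and since amoebae also ingest dead spores and both times use the same preparation, it would not reverse the comparison. The washes remove free dye, while Tween reduces clumping and should carry over only in traces.

Centrifugation brings conidia into contact with the amoebae immediately, so some will be attached but not ingested. Rinsing removes the loose ones, and focusing through each cell helps distinguish the rest. Remaining surface spores would inflate the early score and narrow the gap. Only near-complete uptake by 30 minutes would erase it, which is possible but less likely than continued ingestion.

Acidic phagosomes dim fluorescein, which could hide older ingested conidia in living cells. Methanol abolishes that pH gradient, however, and the covalently bound dye stays on the wall and fluoresces in neutral or slightly alkaline mountant.

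The percentage of amoebae containing conidia should therefore be higher at 2 hours than at 30 minutes, probably by less than fourfold as uptake approaches a plateau. Amoeba-only wells should show no conidia-like fluorescent bodies.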